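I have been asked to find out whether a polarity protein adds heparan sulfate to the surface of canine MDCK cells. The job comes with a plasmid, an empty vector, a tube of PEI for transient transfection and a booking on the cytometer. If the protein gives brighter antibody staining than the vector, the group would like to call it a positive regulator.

I need a baseline I can trust. PEI lowers surface heparan sulfate staining in human HEK293T cells, so simply resisting PEI can look like a gain over matched vector. For dog cells, I can't assume the effect is either present or absent.

I'll use Lipofectamine for both plasmids, confirm expression separately, and stain untreated cells alongside them with 10E4. Vector against untreated will reveal any loss from delivery. I'll call the protein a positive regulator only if it outstains both without PEI.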